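See an NADPH sensor glowing in the cytosol, and you might think that adding the right address would put it in mitochondria. But a version with a long linker between its halves fails to accumulate in mitochondria, despite its correct address. Shortening the linker gets it in, and nobody knows why.

Or take cultured locust neurons loaded with calcium dye. They quickly pump out several common dyes or shut them in internal compartments, so a healthy neuron seems unresponsive. In both cases we've supplied a sound molecule, and it isn't where the measurement needs it.

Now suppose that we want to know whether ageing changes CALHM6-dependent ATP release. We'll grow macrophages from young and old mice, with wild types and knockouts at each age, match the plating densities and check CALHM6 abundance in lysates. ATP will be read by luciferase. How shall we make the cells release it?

Notice that our lysate, like that glow, tells us only that the molecule exists. If it's in the wrong compartment, we'll underestimate what it can do. The sensor needed the mitochondrion, the dye needed the cytosol, and our channel needs the surface. With it indoors at both ages, we could dismiss an effect of ageing that we'd never tested.

And CALHM6 probably does stay inside until recruited. Unlike CALHM1, it yields no detectable ATP when you briefly withdraw calcium, even when plentiful. We have no linker or dye to swap, so we change the cells' state. Keep them in ordinary calcium-containing medium, and add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, which protects the ATP. Let it accumulate for three hours, subtract inhibitor-only controls, and compare the genotype gap between ages.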